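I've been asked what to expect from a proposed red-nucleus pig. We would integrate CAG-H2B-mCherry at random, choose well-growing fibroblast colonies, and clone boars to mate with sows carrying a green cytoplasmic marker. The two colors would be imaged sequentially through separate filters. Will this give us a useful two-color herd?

Bleed-through shouldn't matter with sequential imaging and separate filters. I keep returning instead to the unrestrained, lifelong supply of a chromatin protein, vetted only by growth in a dish. Slow injury to long-lived cells wouldn't register there.

The green equivalent, CAG-H2B-eGFP, can give normal piglets that develop severe neurodegeneration at three to five months, probably from excess fusion. Pigs tolerate free GFP, so changing the color retains the part I distrust. I can't be sure that mCherry would behave alike, but I suspect we could lose the boars before mating.

I'll propose inserting IRES-H2B-mCherry into the 3′ untranslated region of one ACTB allele, with no promoter of its own. With eGFP, that arrangement halves the brightness, leaves plenty for imaging and gives healthy breeders. For red, I'll need to verify the signal in frozen sections and see normal gait well after five months before we expand.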